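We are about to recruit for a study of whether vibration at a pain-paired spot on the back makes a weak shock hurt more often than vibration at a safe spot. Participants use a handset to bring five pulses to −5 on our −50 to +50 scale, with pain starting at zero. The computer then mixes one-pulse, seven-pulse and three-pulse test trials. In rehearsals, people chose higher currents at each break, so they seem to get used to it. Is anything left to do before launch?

Your participants hold the handset during calibration, but the computer takes over for testing. That switch can add more pain than the −5 target and the shorter train take away. Something like three tests in four could hurt, even at the safe spot. The higher currents offer no reassurance, because each reset repeats the same bias and ratings can rise along with them.

Before launch, add a neutral vibration to calibration and rehearse the complete mixed sequence. Count the fraction of tests rated above zero at each spot, and look for an average near one half. If it is well above that, move to two pulses or calibrate to −10. Neither option is established, so rehearse again, adding pulses to the painful train if seven no longer hurt.

Keep recalibrating at breaks, but chart current, mean rating and fraction painful together. When current and ratings both increase, suspect overcorrection. Give both spots an identical test shock, and take each participant's difference between spots as your measure of learning.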